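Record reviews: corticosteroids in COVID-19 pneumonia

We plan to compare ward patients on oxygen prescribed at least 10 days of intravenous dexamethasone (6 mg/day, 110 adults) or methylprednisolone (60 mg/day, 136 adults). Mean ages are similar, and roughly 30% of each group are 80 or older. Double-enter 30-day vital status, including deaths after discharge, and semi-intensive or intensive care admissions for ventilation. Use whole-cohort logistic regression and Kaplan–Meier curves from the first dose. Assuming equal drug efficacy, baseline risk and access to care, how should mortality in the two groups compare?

Some patients over 80 will deteriorate without being transferred to intensive care, so admissions will understate severe illness in that age band. To distort the drug comparison, however, such limits on treatment would have to fall more heavily on one group. Here both have about 30% aged 80 or older and the same access to care. Deaths are also counted whether they occur on the ward, in intensive care or after discharge, so pooling the ages is reasonable.

With equal efficacy and baseline risk, only sampling variation separates the groups. If mortality were around 20%, for illustration, we would expect about 22 deaths on dexamethasone and 27 on methylprednisolone. Chance differences of five percentage points would be unremarkable, and the 95% confidence interval for the odds ratio would run from roughly half to twice the estimate.

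Thirty-day mortality should be similar in the two groups, with Kaplan–Meier curves that track each other closely and an odds ratio near 1, whose confidence interval will most likely include 1.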